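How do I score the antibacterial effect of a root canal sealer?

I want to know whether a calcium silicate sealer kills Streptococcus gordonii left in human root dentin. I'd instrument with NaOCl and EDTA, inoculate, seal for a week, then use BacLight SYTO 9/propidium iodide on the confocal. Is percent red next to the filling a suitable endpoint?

Best answer: Switch your instrumentation irrigant to saline, then finish with sonically activated 17% EDTA and ultrapure water. The dentin will still support colonization. With your current recipe, the canal wall stains red even in roots that were never inoculated, so you would credit the sealer with signal left by preparation.

Whether sealers add background of their own is unsettled, so fill some uninfected roots too and image them at identical settings. Start the whole batch without NaOCl, and calculate percent red after accounting for whatever those controls show.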